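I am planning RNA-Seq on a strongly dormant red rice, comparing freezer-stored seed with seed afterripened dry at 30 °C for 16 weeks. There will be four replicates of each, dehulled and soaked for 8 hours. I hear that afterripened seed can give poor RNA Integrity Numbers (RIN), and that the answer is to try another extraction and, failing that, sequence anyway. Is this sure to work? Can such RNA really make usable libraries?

Yes, RNA at RIN 6–7 from such seed can make usable libraries, with roughly as many transcripts detected as in dormant seed and similar ones at the top of the ranking. And yes, the drop is real in one red rice, if not more: about 6–7 against 8–9, in seed that germinates completely. A routine threshold could reject all four of your afterripened replicates.

Nobody can promise that another extraction will raise the score, since the cause of the drop has not been pinned down. You try it to find out whether your procedure is responsible.

Pilot both lots together. If they differ, put leftover powder from each through a second protocol meant for starchy seeds. Should the afterripened RIN recover, switch all eight samples to that protocol and keep your normal threshold.

Get the facility's agreement to values around 6 in advance. Then, if only the afterripened lot stays low, make all eight libraries alike, for example with the TruSeq RNA kit and 1 µg of total RNA. Inspect coverage of your key transcripts for individual bias, state that RIN is confounded with dormancy status, and keep all eight in the comparison.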